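At a glance, I would take cells stained with antibody ab195352 to mean that the protein METTL3 is almost all nuclear. Yet there is a cytoplasmic pool, which the same antibody detects once it is denatured on a blot. Possibly partners or folding conceal the site in cells. So a binder can recognise one state of a protein and overlook another.

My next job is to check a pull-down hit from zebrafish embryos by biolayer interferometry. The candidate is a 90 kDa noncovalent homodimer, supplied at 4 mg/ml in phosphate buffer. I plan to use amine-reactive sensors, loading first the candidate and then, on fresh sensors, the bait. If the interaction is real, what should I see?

I would be presenting mainly one state, the pair, and whatever lies between paired subunits is out of reach. My bait corresponds to the antibody, and the dimer to the unseen pool. If the embryo extract supplied monomers, I could get nothing either way round and wrongly blame the pull-down. One protein pair behaves so in surface plasmon resonance, apparently through binding at the interface. Here I can only suspect it.

Unlike a blot, my test needs subunits that aren't irreversibly unfolded. If both orientations are blank, I'll dip a lightly coupled candidate sensor in 10 mM glycine for 30–60 seconds, beginning at pH 3 and going no lower than 2. Back in buffer, the loading signal should fall by about half. Once I've confirmed that, I'll repeat the bait series, beside an unrelated acid-treated protein, before deciding on the hit.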